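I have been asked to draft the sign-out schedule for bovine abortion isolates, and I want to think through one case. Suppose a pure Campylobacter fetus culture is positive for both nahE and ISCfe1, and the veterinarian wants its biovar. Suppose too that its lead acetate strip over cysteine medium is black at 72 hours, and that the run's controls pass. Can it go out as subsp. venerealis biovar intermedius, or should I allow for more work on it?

The result that calls for more work is a white strip at 72 hours. Some intermedius isolates are negative at that point, so calling them venerealis would be a mistake. Those strips need another look at five days, when most of the missed isolates have turned positive, and any that remain white need L-cysteine transporter PCR.

In my case the strip is already black. Biovar venerealis stays negative, and two more days could not turn this positive into a negative. Transporter PCR would have no open question to answer.

Could the colour mislead me in some other way? Subsp. fetus usually makes hydrogen sulfide as well, but nahE together with ISCfe1 places this isolate in subsp. venerealis. The culture is pure, and passing controls mean that the blank and the venerealis strain stay white while the intermedius strain blackens its paper.

The ordinary interpretation holds. I'll have such an isolate signed out as C. fetus subsp. venerealis biovar intermedius on its 72-hour result, with no further testing.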